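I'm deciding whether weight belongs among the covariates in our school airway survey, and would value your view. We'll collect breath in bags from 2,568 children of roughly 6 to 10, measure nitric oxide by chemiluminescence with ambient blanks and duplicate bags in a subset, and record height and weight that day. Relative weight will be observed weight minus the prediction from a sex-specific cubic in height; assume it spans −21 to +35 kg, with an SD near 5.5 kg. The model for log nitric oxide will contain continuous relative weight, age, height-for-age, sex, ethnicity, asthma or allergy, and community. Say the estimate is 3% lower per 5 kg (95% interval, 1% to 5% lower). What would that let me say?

My first thought is whether weight could simply be standing in for body size, since taller, older children tend to exhale more nitric oxide. But you have removed the height trend within each sex, and age and height-for-age are in the model, so little of that should remain. Any leftover size effect would also tend to make heavier children read higher, which is opposite to your estimate. The coefficient really does compare heavier and lighter children of similar height and age.

Then there is the size of the effect. One SD of relative weight corresponds to a little over 3% less nitric oxide. Taken literally, the line runs from roughly 14% above the reference at −21 kg to 19% below at +35 kg, although few children will sit near those ends. Nitric oxide varies severalfold between children, so weight would probably explain well under 1% of the variance. With 2,568 children, detecting so shallow a slope is quite plausible, and the term costs you only one degree of freedom.

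You could say that, in this population, children who are heavier for their height have slightly lower exhaled nitric oxide, by about 3% per 5 kg (95% interval, 1% to 5%), after adjustment for the listed factors. That is a modest cross-sectional association, of little use for interpreting an individual child's reading, and it is reasonable grounds for keeping relative weight among your covariates.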